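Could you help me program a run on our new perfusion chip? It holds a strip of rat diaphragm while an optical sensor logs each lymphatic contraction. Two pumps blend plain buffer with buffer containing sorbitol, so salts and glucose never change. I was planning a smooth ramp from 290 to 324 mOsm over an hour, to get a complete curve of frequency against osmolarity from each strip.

Your curve would blame osmolarity for slowing caused partly by sorbitol, which can halve frequency when it replaces glucose at fixed osmolarity. Load mannitol instead, and replace the ramp with one step per strip, because mannitol stays trustworthy for only around 20 minutes.

First test your glucose against about 5 mM, since excess can inhibit contractions. Equilibrate in non-suppressive glucose-only buffer. Confirm that 16.5 mM each of glucose and mannitol preserves frequency at matching osmolarity, then program 5 minutes of that control and 15 of test solution.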